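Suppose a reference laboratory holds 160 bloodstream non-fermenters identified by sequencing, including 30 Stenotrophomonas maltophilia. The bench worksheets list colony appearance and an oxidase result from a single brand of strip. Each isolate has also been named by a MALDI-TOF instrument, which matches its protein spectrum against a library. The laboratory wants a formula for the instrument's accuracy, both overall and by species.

Start from what determines the reported name. In biochemical software that requires an oxidase entry, the name depends on the wells and on that entry. Because S. maltophilia can read differently with different oxidase products, errors there can come from either source, and a second product is needed to separate them.

Here the name depends on the spectrum and the library. The worksheet's oxidase result is never an input, so changing it would change no identification. Its contribution to the error is zero, and the ordinary calculation applies.

Give each isolate a score of one if its first result meets the manufacturer's species threshold and matches sequencing, and zero otherwise. If the scores sum to C, accuracy is their mean, C/160. For a species with n isolates and c correct calls, accuracy is c/n, which is c/30 for S. maltophilia. Weighting each species by n/160 and summing returns C/160.

Report these proportions with binomial confidence intervals. Investigate mismatches through culture purity, spot preparation and library coverage, as usual.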